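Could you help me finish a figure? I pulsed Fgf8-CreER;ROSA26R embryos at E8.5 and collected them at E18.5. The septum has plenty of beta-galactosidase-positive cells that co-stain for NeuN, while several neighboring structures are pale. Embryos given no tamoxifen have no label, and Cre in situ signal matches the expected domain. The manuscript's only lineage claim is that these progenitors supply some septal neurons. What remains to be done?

You can assemble the figure now. Pale tissue becomes a problem when someone argues that a lineage sends nothing there. That argument calls first for checking Cre timing and efficiency, since ROSA26R labels most adult forebrain neurons when well driven, and then for a neuronal reporter. Reports conflict, but ROSA26R may leave some Fgf8-CreER and Fgf17-CreER neurons unmarked even at your collection age. The evidence is only qualitative, so test it in your own animals if you ever claim absence.

Your sole claim rests on cells that did stain. Any missed neurons would leave it intact, so no additional cross is needed.

1. Show the septum at low magnification, with a close-up of the NeuN double labeling to establish neuronal identity.
2. Add the no-tamoxifen section and the Cre in situ, which support the timing and source of the label.
3. Give the driver, reporter, pulse and collection age in the legend.
4. State that progenitors marked by the E8.5 pulse contribute neurons to the septum.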